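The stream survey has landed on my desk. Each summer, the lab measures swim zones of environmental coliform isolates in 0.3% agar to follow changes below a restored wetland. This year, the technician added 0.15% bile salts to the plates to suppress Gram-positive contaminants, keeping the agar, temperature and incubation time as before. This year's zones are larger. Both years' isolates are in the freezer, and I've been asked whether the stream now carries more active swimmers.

Year and recipe changed together. Although the bile was only meant to keep plates clean, it can reduce soft agar's firmness even at 0.1%. Last year's bacteria might have spread just as far on these plates. I can't subtract the bias, because nobody has established its size.

The most useful step is to revive both collections and run them side by side on one batch of bile-free agar. I'll back that up with broth videos, comparing motile fractions and path length over time.

To see whether bile also affected the cells, I could grow a subset with and without it, wash gently, and read plain plates early. A response could wear off after washing, though, so I'll rely more on filming cells that remain in bile.

If we keep the new medium, I need to test it, since the softening evidence covers only one preparation. I'll compare bead sinking at assay temperature in the old recipe and in bile gels with 3.0, 3.5, 4.0 and 4.5 g agar per litre. I'll select by firmness and assay nearby concentrations too. Meanwhile, I won't claim that the stream has changed.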